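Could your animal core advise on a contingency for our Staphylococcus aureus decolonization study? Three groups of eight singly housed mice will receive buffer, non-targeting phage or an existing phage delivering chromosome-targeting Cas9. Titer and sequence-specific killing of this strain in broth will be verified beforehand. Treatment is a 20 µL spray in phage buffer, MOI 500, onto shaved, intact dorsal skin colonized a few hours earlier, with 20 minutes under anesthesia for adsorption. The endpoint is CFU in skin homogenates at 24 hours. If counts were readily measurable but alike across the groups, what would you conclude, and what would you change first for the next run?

A bacterium placed on shaved, intact skin spends its first few hours drying on a cool, nutrient-poor surface. S. aureus survives that well, but it slows its transcription, translation and replication. Then 20 µL of buffer arrives as fine droplets, which probably evaporate within minutes, perhaps before the mouse wakes. While the liquid lasts, a phage can diffuse, attach and inject. After it dries, the remaining particles are stranded.

Even successful injection only delivers instructions. The cell must make Cas9 and its guide before its chromosome can be cut, and a dehydrated, nearly idle cell may do little of that. The broth test establishes killing in wet, growing bacteria, so it cannot speak to this step. At 24 hours, the survivors are homogenized and plated, and any that escaped infection or never established the construct form colonies.

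I can set several alternatives aside. A faulty guide, resistant strain or weak stock would have shown up in the prior verification. Readily measurable counts exclude failed colonization and a detection floor, and single housing removes reseeding by cage mates. Grooming cannot interfere during anesthesia, although it could later. An MOI of 500 is generous, and adding more phage would neither restore diffusion nor wake the cells. Shelter in hair follicles remains possible, but after only a few hours I would expect enough exposed bacteria for a partial reduction. Eight mice per group could miss a modest effect, though probably not useful decolonization.

I would read similar counts as a likely failure of delivery or expression on dry skin, leaving open whether the construct can work in an animal. The counts alone would not prove that mechanism, but it best fits the gap between broth and skin.

My first change would be to replace the spray with a phage-compatible hydrogel that keeps the site moist for hours, using it in all three groups at the same dose and timing. Moisture may itself increase bacterial growth, so I would judge killing against the non-targeting phage in that same gel.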